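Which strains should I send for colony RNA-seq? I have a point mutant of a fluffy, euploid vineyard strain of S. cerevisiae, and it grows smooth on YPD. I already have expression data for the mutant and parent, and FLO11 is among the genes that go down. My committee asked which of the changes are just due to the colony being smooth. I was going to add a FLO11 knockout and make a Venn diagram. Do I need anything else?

Yes, add cis3Δ. Knocking out FLO11 changes a large set of genes, including its regulators TEC1 and MGA1, while merely going smooth may change only a handful. Your mutant has low FLO11, so, like aneuploids that repress it, it could overlap heavily with the knockout for reasons unrelated to shape.

Make two independent isolates of each deletion and sequence them beside your parent and mutant. Check that cis3Δ is smooth and holds on to most of its FLO11 expression. It may not behave that way in every background, so try other structural genes if necessary.

Take the least perturbed of the equally smooth strains as your estimate for morphology. Replace the Venn diagram with scatterplots of log2 fold changes relative to the parent, and look at the magnitudes of your biggest hits.

Tell the committee that genes shifting similarly in every smooth strain may reflect shape. Those shared only with flo11Δ fit a response to reduced Flo11, which you could test by restoring its expression. Those confined to your mutant suggest other effects of the mutation.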